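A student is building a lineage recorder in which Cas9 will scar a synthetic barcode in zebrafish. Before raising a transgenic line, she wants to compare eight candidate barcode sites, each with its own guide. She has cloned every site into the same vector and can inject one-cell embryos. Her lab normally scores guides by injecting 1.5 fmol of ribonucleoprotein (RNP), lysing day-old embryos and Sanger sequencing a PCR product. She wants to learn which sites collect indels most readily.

Question 1. Why could the lab's normal assay mislead her?

Her sites are on plasmids, and injected plasmid appears to remain largely cytoplasmic, away from nuclear cutting and repair. If f is the nuclear fraction of amplifiable plasmid and the remainder is unedited, observed editing = f × nuclear editing. Good sites could thus fall below Sanger detection. The essential change is to purify nuclei before lysis.

Question 2. What procedure should she follow?

She should work ice-cold in steps 2–5 and centrifuge at 4°C.

1. Deliver 10 pg of plasmid into the one-cell cytoplasm, then about 3 fmol of RNP, twice her normal dose, into the yolk. Separate injections avoid cutting in the needle.
2. Dechorionate 20 embryos at 24 hours. Give them three 1 mL washes in 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.
3. Grind them with a micropestle in 20 µL of that buffer.
4. Spin for 8 minutes at 10,000 × g, and reserve the supernatant.
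5. Take up the pellet in 200 µL of buffer, layer 200 µL of 1 M sucrose in PBS beneath it, and spin for 8 minutes at 5,000 × g. Repeat once with the pellet.
6. Make the nuclei up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K.
7. Hold at 55°C for 2–3 hours with occasional mixing, then at 95°C for 10 minutes.
8. Amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL reaction. Score with TIDE, because ICE can miss rare indels.

Question 3. How can she tell whether to trust the ranking?

The method has had little validation, so she should include a cloned endogenous target with a proven guide. In the same nuclei, plasmid editing should be somewhat below genomic editing. If only the genome is edited, she should suspect carryover or insufficient RNP. The reserved supernatant shows whether edited copies were enriched. Her scores are relative activities at equal doses, and she should reduce the dose if they all saturate.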